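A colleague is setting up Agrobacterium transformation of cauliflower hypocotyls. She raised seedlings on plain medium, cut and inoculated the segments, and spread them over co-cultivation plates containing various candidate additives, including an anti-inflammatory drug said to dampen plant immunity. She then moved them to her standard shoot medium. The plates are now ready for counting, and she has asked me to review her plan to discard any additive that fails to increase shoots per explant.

Every additive arrived together with the bacteria, so she has tested only one timing. In Chinese cabbage, 50 µM tenoxicam improves regeneration when supplied during germination, with no apparent benefit during co-cultivation or shoot induction. Before discarding a candidate, she should apply it at each of those three stages separately, with matching solvent controls. She should also try higher NAA on infected segments at constant cytokinin, because infection can reduce shoot formation and increase auxin needs. Tenoxicam is inconsistent across species, including brassicas, so her own counts must decide for cauliflower.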